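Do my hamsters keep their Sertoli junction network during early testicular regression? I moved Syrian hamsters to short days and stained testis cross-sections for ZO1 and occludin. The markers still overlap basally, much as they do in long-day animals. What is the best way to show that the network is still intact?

The usual approach is to quantify basal overlap in sections, but that overlap can persist after the network breaks apart. The junctions run parallel to the tubule wall, so cutting across them gives dots and arcs either way.

Instead, stain intact, teased tubules for ZO1 and look down on their surface. Collect confocal stacks, project only the near junctional layer, and check several regions for joined outlines or isolated pieces. Long-day tubules prepared alongside must show connected outlines, which also checks that this mouse technique transfers. Until then, claim only basal localization.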